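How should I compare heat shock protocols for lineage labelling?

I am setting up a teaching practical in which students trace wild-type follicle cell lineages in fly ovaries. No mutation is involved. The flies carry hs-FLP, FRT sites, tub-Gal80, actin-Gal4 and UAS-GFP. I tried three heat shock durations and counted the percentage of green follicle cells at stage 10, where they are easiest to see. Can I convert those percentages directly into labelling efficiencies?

Recount in chambers younger than stage 6, comparing the protocols at matching stages. In older chambers, GFP can appear without loss of Gal80, probably because actin-Gal4 becomes too strong to repress. Your percentages may thus include cells that belong to no labelled lineage, flattering the weakest protocol most.

The evidence is one laboratory's unquantified observation, so check matched flies lacking FLP under identical temperatures, staining and imaging. Unshocked siblings are less useful because they can form spontaneous clones. If the green fraction is L without FLP and G in your sample at the same stage, the truly clonal fraction is roughly (G − L)/(1 − L). This assumes equal leakage and that every Gal80-free cell is green. Discarding small patches will not help, since real clones can also be small.

If the class needs stage 10, use loss of ubiquitin-driven nuclear GFP. Tease ovarioles apart with needles and pipette only once fixed, with 1000 µl tips, because injury also removes GFP. Look for twin spots, and check identically handled ovaries without FLP for false patches.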